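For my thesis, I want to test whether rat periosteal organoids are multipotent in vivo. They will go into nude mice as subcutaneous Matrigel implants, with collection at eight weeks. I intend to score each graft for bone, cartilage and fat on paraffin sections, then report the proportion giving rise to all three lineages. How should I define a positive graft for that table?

**Best answer:** The fat column needs the most care, because one wrong call turns a two-lineage graft into a three-lineage graft. You need evidence that the spaces are adipocytes and that those cells came from the rat.

Appearance won't supply either. Such grafts contain convincing fat-like vacuoles that stain for neither perilipin nor Oil Red O. Remnants of Matrigel are a likely explanation, though an unconfirmed one, and lipid escaping detection is another possibility.

1. Split each fixed graft before embedding, and reserve one piece for frozen sections. Let no ethanol, xylene or other lipid solvent touch it. This decision cannot be made later, as the lipid will be gone.
2. Take fatty marrow through exactly the same processing, so that a negative graft can be distinguished from a failed stain.
3. Stain neighboring frozen sections for perilipin and with Oil Red O, alongside that control. The antibody must recognize both species.
4. Accept vacuoles with perilipin rims and lipid as adipocytes. Lipid alone suggests oil cysts or fat necrosis. Double negatives with a working control are non-adipocytic spaces, and should be called gel only if you demonstrate matrix within them. Perilipin alone, or a failed control, calls for a processing review and a repeat.
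5. Look for a donor marker, such as RT1a, on the confirmed adipocytes themselves. Most cells in the cavities come from the host, so rat cells nearby are insufficient.

If a graft ends up entirely in paraffin, drop Oil Red O and run perilipin with the control. Rimmed cells qualify as adipocytes, while negative holes may still be oil cysts. A graft with only H&E has "clear vacuolar spaces of undetermined identity" and supports no adipogenic claim.

Enter a graft as trilineage only when it has donor-marked, confirmed adipocytes as well as donor-derived bone and cartilage. Otherwise, list just the lineages you have demonstrated.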